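Dear student,

"Specific" often means only that nobody has yet looked where the exceptions live.

One mouse line for deleting genes in brown fat seems perfectly selective when the likely organs are tested. A wider search with a fluorescent reporter also reveals activity in a few cells of the brain's choroid plexus.

Exceptions can even reverse a conclusion. In lab-grown retinas lacking the tumour suppressor RB1, dividing cone precursors wear the markers of ganglion neurons, which therefore seem to multiply as their share shrinks. Both labels reach beyond their reputations, which brings me to your proposal.

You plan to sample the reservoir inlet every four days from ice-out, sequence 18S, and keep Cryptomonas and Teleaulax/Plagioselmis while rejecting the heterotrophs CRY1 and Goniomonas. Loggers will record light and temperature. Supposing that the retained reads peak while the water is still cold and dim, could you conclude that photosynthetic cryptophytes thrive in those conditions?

Not yet. Your genus names earned their reputation from pigmented species, and early spring water is your unsurveyed tissue. Colourless relatives could, like the cone precursors, supply growth that you would credit to the wrong cells.

Rejecting CRY1 and Goniomonas doesn't secure a photosynthetic curve. The evidence is sparse, but other aplastidic cryptophytes can be numerous then, and apparently receive the very names you keep. Please preserve cells on every trip, label them with a general cryptophyte probe, and score each for chloroplast fluorescence. Draw your curve from plastidic cells per millilitre, and claim an early bloom only if those rise.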